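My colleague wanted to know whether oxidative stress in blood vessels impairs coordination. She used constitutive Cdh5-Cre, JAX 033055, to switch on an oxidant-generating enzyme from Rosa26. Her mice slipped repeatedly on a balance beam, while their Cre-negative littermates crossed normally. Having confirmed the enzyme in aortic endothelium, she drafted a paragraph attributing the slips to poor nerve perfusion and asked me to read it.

I told her that the enzyme was probably inside the sensory neurons themselves. With this strain, she should expect recombination in almost every lumbar dorsal root and nodose ganglion neuron, although sympathetic stellate neurons escape. Damage to neurons that report limb position could explain the slipping directly. Her Cre-negative controls cannot separate the explanations, because they lack the enzyme in both cell types. Adult expression data cannot help either, since the excision probably dates from a short embryonic burst of promoter activity.

The most useful next step is to cross the same allele to Tie2-Cre (JAX 008863), which targets endothelium and blood lineages but spares dorsal root ganglion neurons. She should confirm endothelial enzyme activity in both crosses and repeat the beam test. Slipping confined to the Cdh5 cross would implicate neurons, though vessels might still contribute.

Because the pattern rests on limited material, she should also stain ganglia from several untreated adults of each cross for the enzyme, NeuN and CD31. She can then count positive neurons, using vessels and nonexpressing littermates as controls.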